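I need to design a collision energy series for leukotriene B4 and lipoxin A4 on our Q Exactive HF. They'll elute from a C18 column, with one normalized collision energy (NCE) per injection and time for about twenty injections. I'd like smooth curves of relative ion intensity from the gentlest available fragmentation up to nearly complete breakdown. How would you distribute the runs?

Asking for the gentlest available treatment takes you to the boundary of what the machine can do. The range offered in a menu is sometimes wider than the range over which the outcome changes, and measurements made in the surplus all tell you the same thing.

For you, each such measurement would cost a chromatographic run. The resulting horizontal stretch could also pull a smooth model away from the data at the first bend, misplacing the early fragmentation that you want.

Although the HF accepts NCE 10, mediators often give essentially one spectrum until about 18. The reason is unsettled, though the energy actually applied may bottom out.

Start with three injections each at 10, 18 and 20, judging the two compounds separately. Where 10 matches 18 within scatter, run nothing between them. If they differ, fill in lower values, and if 20 matches too, keep climbing until the spectrum moves. Assuming an edge at 18, use ten more injections for duplicates at 22, 24, 27, 32 and 40, keeping the last for a higher setting if much precursor survives. Fit each ion from the edge upward, inspect the residuals at both ends, and draw no fitted line below that edge.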